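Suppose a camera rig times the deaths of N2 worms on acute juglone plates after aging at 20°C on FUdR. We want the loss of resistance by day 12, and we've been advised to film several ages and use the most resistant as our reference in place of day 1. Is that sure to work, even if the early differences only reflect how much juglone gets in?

Yes, it works either way, provided your ages cover the peak. Uptake and defenses together set survival time, R. For peak age p,

R(12) − R(1) = [R(p) − R(1)] − [R(p) − R(12)].

Two ages thus give the rise minus the decline, whatever causes either. In these worms the rise is larger, so day 12 outlasts day 1. Measuring R(p) separates the terms.

Results differ between labs, so film days 1, 3, 5, 8 and 12, cross-checking with paraquat and heat. Expect a juglone peak near day 3, and report R(p) − R(12) using your observed peak.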